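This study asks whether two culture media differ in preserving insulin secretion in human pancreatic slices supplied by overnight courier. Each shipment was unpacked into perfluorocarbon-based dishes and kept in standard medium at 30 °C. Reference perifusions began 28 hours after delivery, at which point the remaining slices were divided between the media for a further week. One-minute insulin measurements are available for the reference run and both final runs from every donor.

Use each donor's reference run, as recorded, as the denominator for that donor's final runs. A reference can be misleadingly low when collected on the day of slicing or straight after transport, because the glucose response is temporarily weakened. These slices had roughly a day on an oxygen-permeable surface, counted from delivery, so the ordinary paired analysis applies.

For every chamber, we will divide the insulin in each fraction by the mean of the initial low-glucose fractions. We will integrate this stimulation index over the same high-glucose window in all runs and average any replicate chambers. Preservation will be calculated as 100 times the final area divided by the reference area.

The primary outcome will be the within-donor difference in preservation between media, reported with a confidence interval. Donors will be the unit of replication, and each pair will be plotted because responses vary widely between people.

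Quality review will cover basal stability, glucose and KCl responses, and absolute insulin output. A responsive trace will be retained even if it lacks two distinct phases.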